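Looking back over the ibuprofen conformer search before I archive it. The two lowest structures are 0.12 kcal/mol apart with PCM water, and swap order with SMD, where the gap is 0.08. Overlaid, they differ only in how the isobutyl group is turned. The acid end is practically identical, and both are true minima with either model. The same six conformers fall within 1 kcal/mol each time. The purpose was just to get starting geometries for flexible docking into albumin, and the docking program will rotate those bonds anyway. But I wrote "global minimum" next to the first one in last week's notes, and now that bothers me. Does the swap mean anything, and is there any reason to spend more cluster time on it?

The swap means nothing for your purpose, and there's no reason to spend more cluster time. The relative energy moves by only 0.20 kcal/mol between models, well within the uncertainty of either solvent treatment or the underlying electronic structure method. At room temperature, those gaps correspond to population ratios of about 55:45 and 47:53, so both models are telling you that the two conformers are about equally populated. That is what you'd expect from turning an isobutyl group far from the acid end.

The search has done its job, since the same six conformers come out low with both models. Take them forward as planned. The docking program will resample those torsions, so starting structures that differ only in that way should give much the same poses.

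As for last week's notes, leave the original entry legible and add a dated line such as: "Lowest conformer found with PCM; effectively degenerate with the second isobutyl rotamer (0.12 kcal/mol higher with PCM, 0.08 lower with SMD)." Then archive both sets of outputs and get on with the docking.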